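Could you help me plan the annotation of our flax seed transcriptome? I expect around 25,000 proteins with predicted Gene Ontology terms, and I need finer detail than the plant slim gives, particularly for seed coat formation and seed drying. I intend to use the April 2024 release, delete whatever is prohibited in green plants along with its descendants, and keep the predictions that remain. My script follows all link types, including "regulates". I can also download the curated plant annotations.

Download those annotations first, because your deletion would remove some of them. In this release, Arabidopsis root genes lose epidermal cell fate specification, which falls under the prohibited epidermis development. Following "regulates" also costs a rice gene its annotation to regulation of vasculature development, through a link to a vertebrate-only term. Any flax predictions for those terms would disappear too.

1. Have the script write out its deletions without applying them. Run it with and without "regulates" links, so that you can see which losses those links add.
2. Intersect both lists with manually curated annotations from all green plants. Flax alone has too few to be informative. This is the step that matters most.
3. If only a few terms overlap, read the source of each annotation. Move it if an appropriate plant term exists, keep its term as an exception if the biology holds, and drop it if the source doesn't support it. Then delete the remaining terms.
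4. If many valid annotations overlap, construct the permitted set instead. Combine the curated green plant terms with terms marked as plant-only, and add all their ancestors. Expect to keep roughly a quarter of the ontology.
5. If you construct the set, inspect it for two errors. It includes animal ancestors such as circulatory system development, and it omits valid terms without annotations. Seed dehydration is one of those, which matters for your project. The first remedies to try are adding missing terms by hand and hiding animal ancestors in the output.
6. For a prediction outside your final set, follow every upward path and substitute the most specific permitted ancestor on each. Label these substitutes as hypotheses, since their accuracy has yet to be established.

Run the first two steps now, and if the overlap is short enough to read through, prune with exceptions.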